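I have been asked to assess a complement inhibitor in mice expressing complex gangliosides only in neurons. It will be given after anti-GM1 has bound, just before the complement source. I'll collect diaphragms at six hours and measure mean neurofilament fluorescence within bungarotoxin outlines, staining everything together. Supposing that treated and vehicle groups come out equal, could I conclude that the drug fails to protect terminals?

Staining variation between batches would be the usual worry, but there is only one batch. What bothers me is that my signal may endure after the thing I care about has gone. Such signals record history and overstate what is there now. In single-cell secretion assays, antibody drifts onto the capture particles of non-secreting cells and stays, so brightness alone doesn't establish a secretor.

Likewise, brightness doesn't establish a whole terminal. At this time point neurofilament can be in pieces that remain over the endplate. Vehicle mice could match protected mice, and I might abandon a useful drug.

Equal means would therefore settle nothing. I'll define normal branching on pilot tissue before comparing treatments, then select at least 100 endplates per mouse in the bungarotoxin channel. Working blind, I'll record normal, fragmented or absent, tracing doubtful gaps through the stack. My primary outcome will be normal terminals as a percentage of all three categories, per mouse, with every fragmented terminal counted as injured.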